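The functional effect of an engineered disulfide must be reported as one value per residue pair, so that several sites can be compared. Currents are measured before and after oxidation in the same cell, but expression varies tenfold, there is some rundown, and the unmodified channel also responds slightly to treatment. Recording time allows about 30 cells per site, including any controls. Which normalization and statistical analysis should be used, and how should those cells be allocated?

Report the log current ratio for each pair, corrected for rundown and the responses of wild type and both single mutants. For each cell, calculate y = ln(I after / I before) from leak-subtracted currents at a fixed voltage and fixed times. The ratio cancels expression, and the logarithm makes halving and doubling symmetrical.

Peroxide can inhibit a channel through one unpaired cysteine, so correcting for wild type alone can overstate the disulfide's effect. Using each construct's mean y with oxidant minus that with vehicle, the effect is double − single 1 − single 2 + wild type. Exponentiate it and report the fold change with its 95% confidence interval.

I would allocate each site's 30 cells as follows:

- Record eight double-mutant cells and five of each single mutant with oxidant.
- Record six double-mutant cells with time-matched vehicle, since mutations can change rundown.
- Record three wild-type cells with oxidant and three with vehicle, and pool these across sites. Five sites then give 15 per wild-type group. The singles can share this vehicle group if their baseline rundown matches.

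Interleave conditions over at least three transfections or oocyte batches. If controls cannot be shared across sites, use five cells in each of the six groups.

Fit one linear model to y with group and batch, treating the cell as the replicate. The contrast above is each pair's value. Allow unequal variances if needed, apply a Holm correction, and compare sites by direct contrasts. With a standard deviation of 0.2 log units and pooled controls, you can detect roughly a 1.7-fold effect with 80% power before Holm correction.

If rundown is steady, you can instead extrapolate each cell's baseline and move most vehicle cells into the oxidant groups. If oxidation mainly shifts activation, analyze the midpoint change with the same model, because a current ratio will depend strongly on test voltage.

Plot y against starting current to catch series resistance errors in high expressers, and set exclusion limits beforehand. Before attributing a hit to the intended disulfide, confirm DTT reversal in the same cells. In a single mutant, a loss beyond wild type's that resists DTT suggests side oxidation. This competes with linking, so the correction is approximate. If it is large, cross-check on fresh cells with 1 µM copper sulfate for about 40 seconds, which may link the pair while sparing the controls. Verify that at each site, and remember that copper may itself bridge the thiols.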